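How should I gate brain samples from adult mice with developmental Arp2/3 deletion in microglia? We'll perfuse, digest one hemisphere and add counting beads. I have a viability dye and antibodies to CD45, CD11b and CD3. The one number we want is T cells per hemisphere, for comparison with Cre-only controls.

Best answer: Whenever a mutation changes cell state, ask whether affected cells could lose a defining marker and land in the wrong gate. Yours may well do so. These microglia can be reactive yet remain CD45-low, with a markedly CD11b-low population alongside the CD11b-high one, so a conventional gate undercounts them.

That only biases a result if microglia enter its numerator or denominator. Losing CD11b won't make them CD3-positive, and you are expressing counts per hemisphere using beads, so they enter neither.

Use the ordinary T-cell scheme. Gate live singlets, take CD45-high cells with lymphocyte scatter, and count the CD3-positive events. Multiply by beads added over beads acquired, and scale for the fraction of the hemisphere stained.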